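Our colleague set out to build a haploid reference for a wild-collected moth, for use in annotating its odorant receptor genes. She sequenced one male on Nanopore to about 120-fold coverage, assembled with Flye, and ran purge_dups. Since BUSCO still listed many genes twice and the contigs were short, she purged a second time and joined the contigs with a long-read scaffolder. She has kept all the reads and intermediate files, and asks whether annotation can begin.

I would try rebuilding the contigs first. Where the moth's haplotypes diverge, Flye tends to emit both and break the sequence. Purging deletes spare copies, called haplotigs, and scaffolding links what survives, but neither lets the assembler work through a simpler graph.

Return to the original draft with its flagged haplotigs still present, so both alleles compete for reads. Align with LAST followed by last-split. Remove reads assigned to haplotigs, retain all others, including unaligned ones, and start a new Flye assembly. Repeat until purge_dups reports no haplotigs, keeping every version. Set cutoffs from each new coverage histogram, because filtered loci will now lie near 60-fold without being redundant.

Tabulate N50 and BUSCO scores across rounds. Disqualify any with appreciably reduced completeness, then take the best balance of contiguity and duplication, which may precede the final round. Polish that assembly and confirm that the unfiltered reads mostly map at full depth. It will be a mosaic of both haplotypes.

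This approach has little testing and no benchmark against scaffolding, so retain the once-purged and scaffolded versions for comparison.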